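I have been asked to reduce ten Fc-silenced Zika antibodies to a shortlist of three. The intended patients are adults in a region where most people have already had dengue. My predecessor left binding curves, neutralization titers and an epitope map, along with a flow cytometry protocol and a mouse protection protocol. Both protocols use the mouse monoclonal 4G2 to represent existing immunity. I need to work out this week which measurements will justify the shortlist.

What will my candidates be competing with in a patient? It will be a mixture of human antibodies raised against dengue, whereas 4G2 binds only the fusion loop. I could lose a useful treatment merely because it cannot overcome that one antibody. Mouse antiserum would bring its own mismatched repertoire. Nor can I just sort by titer or avidity, which compare poorly between epitopes. I need human serum in both protocols.

1. I will request convalescent sera from several Zika-naive people with one past dengue infection, and keep them separate.
2. I will titrate each on FcγRIIA-bearing K562 cells to locate its peak enhancing dilution.
3. I will hold virus with that dilution for 30–45 minutes, then add candidate in twofold steps down from 2,000 ng/mL and wait about as long again. Cells go in last, with cytometry at 48 hours.
4. I will divide the percentage infected with serum and candidate by the percentage infected with serum alone. Below about 0.5 at 1,000 ng/mL is promising.
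5. I will pilot each serum in mice, since one serum's dose will not carry over to another.
6. I will give serum the day before sublethal challenge and treatment the day after. Each serum gets all ten candidates, a nonbinding Fc-silenced antibody and a known protective one. Another group gets nonimmune human serum.
7. I will confirm that the protective and nonimmune controls survive while the nonbinding controls reach humane endpoints.
8. I will drop candidates on their failure in animals given human serum, preferably from two or more donors. The 4G2 results will eliminate nobody.

This approach rests on sparse dengue evidence and has no validation against patient outcomes. For Zika, I must plot my ratios against survival for each serum and move the cutoff if they disagree.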